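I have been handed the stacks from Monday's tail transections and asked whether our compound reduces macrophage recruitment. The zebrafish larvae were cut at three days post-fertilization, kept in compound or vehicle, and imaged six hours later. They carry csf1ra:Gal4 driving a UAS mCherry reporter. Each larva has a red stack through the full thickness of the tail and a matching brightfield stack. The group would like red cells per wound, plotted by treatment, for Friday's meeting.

The mCherry in these fish is driven by csf1ra, and that decides how I can read a red cell. Six hours after a tail cut, the wound is crowded with neutrophils. If this were mpeg1:mCherry (gl23), some of them would be red too, and a compound acting only on neutrophils could appear to reduce macrophages. I would then need mpx:GFP in the same larvae so that I could score evenly double-colored cells as neutrophils.

But the csf1r reporter is not known to overlap with mpx:GFP at these wounds. It is the line I would turn to for confirming an mpeg1 result. I need no extra cross or correction, and I can do the count as requested.

1. I will code the filenames so that I cannot tell treated larvae from controls while scoring.
2. I will draw the same region in every tail, from the end of the caudal vascular loop to the wound edge.
3. I will check that the acquisition settings match, then choose one red threshold for both groups.
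4. I will leave out pigment cells, which this reporter also labels. They lie flat and spread out near the surface, so their shape and position, together with the brightfield view, should identify them. This is where I need to take the most care.
5. I will step through the slices and mark each remaining red cell once, separating cells that would merge in a projection.
6. I will decode the files, plot one count per larva, and report the difference between compound and vehicle with a confidence interval.

If the treated larvae have convincingly lower counts, I will tell the group on Friday that fewer macrophages are present at the wound at six hours.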